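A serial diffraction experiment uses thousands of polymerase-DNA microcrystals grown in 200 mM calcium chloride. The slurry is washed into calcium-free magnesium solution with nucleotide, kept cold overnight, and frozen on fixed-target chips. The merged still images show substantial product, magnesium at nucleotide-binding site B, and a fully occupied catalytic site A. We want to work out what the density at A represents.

Merged density averages the ions present at freezing. Product instead sums earlier reactions, and site B exchanges separately, so neither excludes mostly calcium at A.

With calcium fraction f, the site holds 18f + 10(1 − f) electrons, because calcium ions have 18 and magnesium ions have 10. Refining calcium alone, with its B-factor near its ligands', gives occupancy p and 18p electrons. Equating these yields f ≈ (18p − 10)/8.

Therefore, refine a mixture first, from 0.7 calcium and 0.3 magnesium, and check it against this formula. That starting ratio is thinly supported, and microcrystals may exchange completely.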